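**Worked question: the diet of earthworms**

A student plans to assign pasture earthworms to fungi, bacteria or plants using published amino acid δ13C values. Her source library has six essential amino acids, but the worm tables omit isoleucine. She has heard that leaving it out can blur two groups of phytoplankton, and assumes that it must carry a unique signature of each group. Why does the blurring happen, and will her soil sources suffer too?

In one culture library, diatoms and prasinophytes do overlap without isoleucine, whereas omitting lysine leaves the groups distinct. Her explanation is plausible, but the overlap alone does not establish it, and soil sources need not behave alike. She should fit her library with six amino acids and with the worms' five, subtracting each sample's mean over the panel used, and compare cross-validated errors for every source pair. If all stay distinct, she can assign the worms. Otherwise she should obtain isoleucine, or compare individual centred amino acids between worm groups without naming foods.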